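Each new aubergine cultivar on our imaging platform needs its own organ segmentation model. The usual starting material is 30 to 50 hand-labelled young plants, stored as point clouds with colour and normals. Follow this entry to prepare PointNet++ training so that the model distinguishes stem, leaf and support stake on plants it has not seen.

1. Reserve separate validation and test plants, because tuning flatters the scores used for selection.
2. Bring each cloud to unit height, then calculate normals. This makes noise levels comparable and preserves the true surface directions.
3. Perturb every training coordinate with new, independent Gaussian noise at each load. Preserve colours, normals, labels and evaluation clouds. Disable clipping, which would weaken the larger settings.
4. Always cover σ = 0, 0.02, 0.04, 0.08 and 0.12, even when organs become unrecognisable. This step matters most. Sensor-level noise may be nearly useless, while 4-11% of height can add roughly 0.15 to stem F1, probably by preventing memorisation of positions.
5. Average validation stem F1 over several seeds, since single runs vary and class averages hide stem gains. Increase σ until the score levels off, and choose within that plateau.
6. Check that held-out loss stays down and that the test plants benefit, because the supporting evidence is limited.
7. Include small σ values if you use coordinates alone or recompute normals after jittering, since heavy noise may then be harmful.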